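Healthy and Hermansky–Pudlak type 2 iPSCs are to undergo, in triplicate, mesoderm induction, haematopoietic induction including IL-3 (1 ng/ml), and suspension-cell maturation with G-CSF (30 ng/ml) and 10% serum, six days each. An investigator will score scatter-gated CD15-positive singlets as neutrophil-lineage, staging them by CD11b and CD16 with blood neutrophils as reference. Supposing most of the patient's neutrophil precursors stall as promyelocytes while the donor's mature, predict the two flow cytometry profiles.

CD15 is already strongly expressed by promyelocytes and stays high throughout neutrophil development. CD11b appears around the myelocyte stage, and CD16 rises later, from metamyelocytes to its peak on segmented cells. Maturing CD15-positive cells therefore move from double-negative, through CD11b-positive alone, to double-positive.

Could macrophages in these cultures be counted as mature neutrophils, since they can also carry CD11b and CD16? To hide an arrest, they would have to make up a large share of the gated cells. G-CSF with only a little IL-3 favours granulocytes, and any macrophages that form tend to adhere, scatter differently and have little or no CD15. The few that pass both gates would not erase a difference affecting most of the neutrophil lineage.

The donor's CD15-positive cells should be mostly CD11b-positive, with a substantial CD16-positive population approaching the blood neutrophil reference and a trail of less mature cells. Their CD16 will probably be dimmer and more variable than in blood, as is usual for neutrophils made in culture.

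The patient's culture should still contain a clear CD15-positive population, but most of it will lie in the CD11b-negative or low, CD16-negative region. Only a minority will reach the CD11b-positive intermediate stage, and few will be double-positive. Across the triplicates, the patient will show a much larger promyelocyte fraction and a much smaller mature fraction than the donor.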